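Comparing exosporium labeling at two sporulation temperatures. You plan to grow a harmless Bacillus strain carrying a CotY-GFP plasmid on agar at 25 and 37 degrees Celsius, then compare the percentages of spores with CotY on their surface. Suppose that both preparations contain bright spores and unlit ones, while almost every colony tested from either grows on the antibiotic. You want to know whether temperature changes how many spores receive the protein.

The unlit spores may reflect the way the fusion is carried. Exosporium fusions expressed from plasmids leave some spores dark, often many, despite nearly complete marker retention. Why this happens is unknown. Resistance shows only that a viable spore has the marker, while labeling depends on the mother cell, so these percentages cannot be read as natural differences in CotY assembly.

To fix the comparison, integrate the fusion in single copy at a neutral site such as the amylase locus. Retain the native promoter and ribosome binding site. Most spores should then be labeled, though less brightly, so set the exposure for the new strain.

Prepare tagged and untagged spores at each temperature. Choose a few hundred spores per preparation in brightfield, and only then score fluorescence against the matching untagged control. Calculate the labeled fraction p among n spores and its standard error, sqrt(p(1 − p)/n). Repeat with independent preparations.

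Extra work on plasmid maintenance is the wrong repair when dark spores clearly outnumber drug-sensitive ones. Judge the temperature effect from the integrated strain.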